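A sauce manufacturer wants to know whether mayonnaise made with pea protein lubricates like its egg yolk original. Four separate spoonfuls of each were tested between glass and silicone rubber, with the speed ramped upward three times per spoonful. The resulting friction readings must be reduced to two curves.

At a given speed, write ramp k's friction as μₖ = μ₀ − bₖ + noise, where μ₀ describes intact mayonnaise and bₖ is the reduction from any oil film that sliding releases. Averaging all ramps gives μ₀ − (b₁ + b₂ + b₃)/3. Because b depends on the recipe, it need not cancel between sauces. If the film persists, b₁ is smallest, so estimate μ₀ by averaging only first ramps across fresh spoonfuls. Average each later ramp separately to judge shear stability. The film is inferred mainly from model cheese spreads, so check your droplets microscopically before and after sliding.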